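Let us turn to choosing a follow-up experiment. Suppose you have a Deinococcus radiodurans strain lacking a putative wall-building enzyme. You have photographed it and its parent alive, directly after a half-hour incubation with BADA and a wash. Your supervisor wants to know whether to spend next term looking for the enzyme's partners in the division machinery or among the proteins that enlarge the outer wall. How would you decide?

Nearly everyone starts by comparing green intensity at the septum. But the parent's septa are already essentially dark after this pulse, and they grow perfectly well. A dark mutant septum therefore cannot establish a defect, and equal darkness cannot rule one out.

What BADA gives you is a mark on the original outer wall. So repeat the labeling, adding 15 µM Nile Red for the second 15 minutes to show all the membranes. Confirm red-only septa in both strains, because the evidence is modest and a mutant might differ.

Now image each washed culture immediately and after its own doubling time. Choose symmetric pairs that have just separated. Measure a starting cell's green wall and unlabeled septum, then those same regions around the outside of a daughter pair, disregarding the fresh septum.

If the label stays put and staining leaves doubling unaffected, both lengths should increase in the parent. A smaller red-only gain in the mutant points toward septum-derived wall, while a smaller green gain points toward the periphery. Let that guide your search.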